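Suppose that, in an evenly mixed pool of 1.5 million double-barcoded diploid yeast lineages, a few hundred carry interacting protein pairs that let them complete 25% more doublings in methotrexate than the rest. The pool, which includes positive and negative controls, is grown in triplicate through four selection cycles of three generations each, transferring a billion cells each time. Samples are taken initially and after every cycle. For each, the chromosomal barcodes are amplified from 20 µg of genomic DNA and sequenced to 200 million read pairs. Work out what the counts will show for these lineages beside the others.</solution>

Four cycles of three generations give the background 12 doublings and the interacting lineages 15. The advantage is 0.75 doublings per cycle, or about 1.68-fold, compounding to eightfold. A few hundred lineages start at roughly 0.02% of the pool and finish below 0.2%, so they barely alter its mean growth.

Methotrexate does more than distinguish interacting pairs, since it also selects resistant mutants. However, a mutant arising in one of a lineage's several hundred cells would need roughly twelve extra doublings to lift that whole lineage eightfold, which is unlikely in so short a selection. The drug's general slowing of growth, along with any effect of its solvent or the medium, is already contained in the stated generations and relative advantage.

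Transfer and extraction discard material as well as moving it. A billion cells carry about 670 per lineage, and 20 µg of diploid yeast DNA holds roughly 750 million genomes, or 500 per lineage. Cells left on vessel walls and DNA left in a purification are lost without regard to barcode. Sequencing is the narrowest step, at about 133 read pairs per lineage, and the combined sampling noise of roughly 10–15% is far below an eightfold change.

The polymerase can also join barcodes from different templates through their shared intervening sequence. Such chimeras take reads from true pairs and give them to others, but even a 10% exchange would only reduce eightfold to roughly sevenfold. With the pool remaining nearly even, no dominant lineage exists to generate strong false partners.

The interacting lineages should therefore rise steadily in all three replicates, from about 133 read pairs to roughly 225, 375, 630 and 1,060, before any proportional loss to read filtering. Ordinary lineages and negative controls should stay near 130, mostly between about 100 and 170, while positive controls rise according to their strength. The interactors will be clearly separated, ending about eightfold enriched.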